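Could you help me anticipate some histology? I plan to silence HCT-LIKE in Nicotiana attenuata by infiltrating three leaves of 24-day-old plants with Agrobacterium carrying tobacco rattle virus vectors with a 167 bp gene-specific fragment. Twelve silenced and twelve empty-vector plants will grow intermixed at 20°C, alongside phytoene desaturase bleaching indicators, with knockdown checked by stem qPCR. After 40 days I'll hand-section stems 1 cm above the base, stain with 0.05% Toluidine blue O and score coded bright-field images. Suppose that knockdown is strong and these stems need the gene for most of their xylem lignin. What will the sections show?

I start from what the dye reports. Toluidine blue O turns lignified walls blue to blue-green and unlignified, pectin-containing walls purple to pink. Losing most xylem lignin should therefore change both the colour and the ability of vessels to hold their shape.

My first concern is timing, because silencing cannot remove lignin already deposited, and the base is the oldest part of the stem. To hide the effect, much of the scored xylem would have to predate silencing. But at 24 days these plants are rosettes with very little stem, and silencing should establish within roughly two weeks. Most of the xylem ring will form afterwards, leaving at most a narrow, normally stained zone beside the pith.

I also wonder whether blocking HCT could send precursors into other phenolics that stain greenish and mimic lignin. Such diversion is plausible, but those compounds would have to coat the walls about as heavily as the missing lignin did. Soluble ones should largely leave thin sections during staining and rinsing, so I would expect some residual colour or browning, with the difference still visible.

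Finally, soft stems can be crushed by the razor, imitating vessel collapse. That could exaggerate the deformation, but blade damage tends to follow the cutting direction and would not explain a colour shift throughout the ring.

I therefore expect empty-vector sections to show a continuous blue-green xylem ring with firm walls and open, rounded vessels. Silenced sections should show much less blue-green staining, with paler or more purple xylem walls, probably thinner, and some irregular or collapsed vessels. The earliest xylem and occasional patches that escaped silencing may stay blue-green, while pith and cortex should be purplish in both groups. The difference should be readily scored in coded images as a qualitative loss of lignification.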